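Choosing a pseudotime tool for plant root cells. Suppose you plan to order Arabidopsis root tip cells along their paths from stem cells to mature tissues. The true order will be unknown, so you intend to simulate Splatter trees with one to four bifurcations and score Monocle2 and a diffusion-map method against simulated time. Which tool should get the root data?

Add PROSSTT trees with matching bifurcation counts and cells per branch, and score pseudotime and branch accuracy at every count on each simulator.

With largely default count settings, Splatter embeddings often leave tips and branchpoints beside earlier segments. Monocle2's ordering worsens as these short-circuits multiply, while diffusion maps hold up. On sparsely sampled PROSSTT trees, tools using Monocle2's DDRTree embedding take the pseudotime lead on more complex trees, except the very largest. Whether real roots produce such overlap is not established.

Splatter's branches probably diverge too little, but that is only partly tested, and noise or embedding could be merging properly separated branches. You need both simulators either way. The cause matters before you discard trees or credit a win confined to short-circuited ones. In those cases, measure gaps between non-adjacent branches in the noise-free means, relative to branch length, against matched trees built to diverge. Report the win as specific to the simulation if gaps are much smaller, and count it if they are similar. For the roots, choose a tool whose lead holds on both simulators.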